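A hasty reader takes a flat biosensor trace to mean that binding has reached equilibrium. But some antibodies slip off the sensor faster once they catch their target, so continued binding can be cancelled by shedding. Attaching them covalently prevents this. A reading reports only what the surface has kept.

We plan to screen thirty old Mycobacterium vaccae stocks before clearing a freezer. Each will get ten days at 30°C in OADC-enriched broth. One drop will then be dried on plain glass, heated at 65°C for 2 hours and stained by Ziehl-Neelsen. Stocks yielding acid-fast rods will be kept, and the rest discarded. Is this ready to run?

The decision rests on finding nothing on a washed surface, where anything insecurely held can vanish without trace.

| Role | Biosensor | Stock screen |
|---|---|---|
| Held material | Antibody | Bacilli |
| Occasion of loss | Target binding | Staining and rinsing |
| False conclusion | Binding is complete | No mycobacteria grew |

As written, the plan risks discarding good stocks. The triggers differ, but both cases call for firmer attachment.

Heated broth smears adhere poorly despite their albumin, so add a UV-C step, which turns that protein into a working adhesive. After heating, lay the slides uncovered and face up under a closed cabinet's germicidal lamp for at least 4 hours, or in a crosslinker for 10 minutes at about 3.5 mW/cm². Include uninoculated medium, and confirm retention and staining with both dense and sparse known positives before discarding anything.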